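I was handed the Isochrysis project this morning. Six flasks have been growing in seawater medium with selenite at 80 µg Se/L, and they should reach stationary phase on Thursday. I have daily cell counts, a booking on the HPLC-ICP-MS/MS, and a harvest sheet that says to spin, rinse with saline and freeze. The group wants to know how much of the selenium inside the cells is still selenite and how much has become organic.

Selenite clings to algal surfaces, and once extracted it looks exactly like selenite from inside. Saline alone could therefore leave me overstating the internal pool. I'll wash three times by centrifugation in cold isotonic saline, including 25 mM phosphate each time, since it probably competes for the binding sites. Organic selenium should mostly stay put.

Evidence across species is thin, so I'll split a pooled sample among one, two and three washes, with and without phosphate. I want extract selenite per cell to level off while organic peaks hold. Clean rinses can't reveal what stays bound.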